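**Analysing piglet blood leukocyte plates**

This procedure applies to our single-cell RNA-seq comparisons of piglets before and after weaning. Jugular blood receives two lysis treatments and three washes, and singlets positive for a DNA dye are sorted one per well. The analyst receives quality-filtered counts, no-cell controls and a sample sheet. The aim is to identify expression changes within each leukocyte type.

1. Score every well for globin, because surviving red cells lack nuclei and can be sorted unseen alongside leukocytes. Average log(counts per million + 1) across the annotated adult pig alpha and beta globins, and note their fraction of all counts.
2. Plot the scores, expecting many positives. Mouse preparations can reach about 40%, with globin very abundant in some wells. This is a weakly established guide, so determine the piglet rate directly.
3. Inspect the controls. An even background shared with no-cell wells points to ambient RNA, whereas separate peaks suggest accompanying cells.
4. Set tiers at the histogram's dips, keeping a continuous score if it has none. Do not read tiers as red-cell counts, since maturity may also affect the signal.
5. Retain recognisable leukocytes with enough non-globin depth, because removing all positives sacrifices too much data.
6. Enter tier as a covariate in expression and detected-gene tests. This is the essential step, since reads lost to globin can mimic a weaning effect.
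7. Check for confounding by tabulating tiers against piglet, plate, time point and cluster, then confirm the findings in wells without globin.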